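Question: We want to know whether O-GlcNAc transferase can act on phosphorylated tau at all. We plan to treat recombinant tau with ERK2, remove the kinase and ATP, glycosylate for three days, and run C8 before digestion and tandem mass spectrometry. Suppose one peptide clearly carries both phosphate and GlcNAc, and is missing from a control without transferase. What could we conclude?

Best answer: The obvious objection, that the phosphate arrived second, fails because you remove the kinase and ATP beforehand.

Your column does receive a very mixed population, and broad variation in retention can hide the contribution of one small group. That probably explains why C8 enriches O-GlcNAc tau before phosphorylation but not detectably afterwards. Anyone needing high occupancy should therefore glycosylate, enrich and recycle before adding kinase.

You, however, are asking whether a product exists. Failed enrichment may leave it scarce, but cannot put a sugar on a phosphopeptide. You could conclude that the transferase accepts phosphorylated tau. Keep the kinase first, as your question requires, collect the whole tau peak, and digest it as planned.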